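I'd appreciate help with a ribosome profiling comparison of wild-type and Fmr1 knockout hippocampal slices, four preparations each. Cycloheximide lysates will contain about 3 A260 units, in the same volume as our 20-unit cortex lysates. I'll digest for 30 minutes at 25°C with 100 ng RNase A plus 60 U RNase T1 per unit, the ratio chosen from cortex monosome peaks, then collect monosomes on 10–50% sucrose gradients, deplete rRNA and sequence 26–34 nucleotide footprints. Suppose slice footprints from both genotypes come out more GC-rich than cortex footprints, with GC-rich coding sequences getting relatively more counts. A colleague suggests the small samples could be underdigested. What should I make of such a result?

Let's follow one ribosome-bound mRNA through the slice lysate. Cycloheximide holds its ribosomes in place, and for 30 minutes its exposed stretches wait to meet a nuclease. Our tube contains 300 ng of RNase A and 180 U of T1, whereas the same volume of cortex lysate contains 2,000 ng and 1,200 U. Our mRNA therefore meets enzyme nearly seven times less often. Having less competing RNA would compensate fully only if the enzymes were saturated, which we cannot assume in such dilute lysates.

Its accessible, AU-rich stretches are cut early, while folded, GC-rich stretches last longer because both enzymes prefer single-stranded RNA. One cut between neighboring ribosomes is enough to release a monosome, but a footprint needs close trimming at both ends. We can therefore see a good monosome peak while collecting ragged footprints and surviving structured fragments. The 26–34 nucleotide cut then selects a sequence-dependent subset. A severalfold shortfall in digestion is ample to distort that selection and the gene counts.

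Could our mRNA instead have changed its translation while the slice was being cut and recovering? It could, and hippocampus also differs from cortex. However, biology would have to favor GC-rich messages broadly in both genotypes, while the enzyme difference is already built into our protocol. That makes biology the weaker explanation.

We should read this result as probable underdigestion, as your colleague suggests. Longer footprints and GC enrichment within individual genes would support that reading. Before using the real samples, we should titrate spare 3-unit lysate around the cortex concentration, about 2 µg of RNase A plus 1,200 U of T1 in that volume, looking for stable footprint length and GC content with intact monosomes. We then fix enzyme concentration, volume and input across all eight preparations, since small digestion differences could otherwise masquerade as Fmr1 effects.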